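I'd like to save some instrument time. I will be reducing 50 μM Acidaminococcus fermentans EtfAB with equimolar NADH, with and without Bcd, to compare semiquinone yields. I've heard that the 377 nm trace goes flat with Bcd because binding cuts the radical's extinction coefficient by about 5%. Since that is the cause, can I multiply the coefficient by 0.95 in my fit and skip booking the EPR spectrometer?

No, you still need EPR. Mixing preformed semiquinone with Bcd can lower absorbance by about 5%, but that figure describes the whole mixture and is not a measured change in the radical's coefficient. Binding probably does weaken the radical's absorbance. However, the drop could come from the other flavins, and hydroquinone formation and NADH consumption may explain much of the flat trace. A 5% adjustment would leave you with an unverified fit of a reaction in which about one radical per EtfAB forms with hardly any change at 377 nm.

Spend your instrument time on the yield first.

1. Run matched anaerobic reactions with and without Bcd, and freeze the endpoints. Make independent replicates of each. Expect more radical with Bcd, but the size of the gain is uncertain.
2. Make semiquinone standards by dithionite titration, at 5, 10, 20, 40 and 80 μM.
3. Measure standards and samples at 130 K with the same nonsaturating settings.
4. Read each double integral off the standard curve and divide by the EtfAB concentration.

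Then find out what mixing does in your own preparation.

1. Add dithionite anaerobically to EtfAB until the 377 nm peak is at its highest.
2. Combine it with Bcd at your reaction concentrations, and compare the spectrum with the two separate spectra added together at those concentrations.
3. Do the same with oxidized EtfAB. If that changes as well, the effect is not peculiar to the radical.
4. If only the semiquinone mixture changes, count it by EPR alongside unmixed semiquinone at the same concentration. A smaller count means that radical was lost. An equal count points to an optical effect, but won't tell you which flavin's coefficient to alter.

Leave the 0.95 out, book the spectrometer, and base your comparison on the replicated counts.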